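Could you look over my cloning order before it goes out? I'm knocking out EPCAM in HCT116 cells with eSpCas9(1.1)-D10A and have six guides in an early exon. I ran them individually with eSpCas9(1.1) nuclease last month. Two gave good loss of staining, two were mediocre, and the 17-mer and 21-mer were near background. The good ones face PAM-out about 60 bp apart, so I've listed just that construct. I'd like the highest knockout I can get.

Put the other four back in. Poor nuclease guides, short and long ones included, can work well in D10A pairs, so you may be omitting your best construct. Rescue isn't assured, which is why you need to test it.

Build every opposite-strand, PAM-out pair within about 100 bp and transfect with your nickase in independent triplicates, including non-targeting and single-guide controls. Rank by day-10 knockout minus background, divided by the day-3 transfected fraction. Abandon a guide only when all its pairings clearly trail, then repeat and sequence the leaders.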